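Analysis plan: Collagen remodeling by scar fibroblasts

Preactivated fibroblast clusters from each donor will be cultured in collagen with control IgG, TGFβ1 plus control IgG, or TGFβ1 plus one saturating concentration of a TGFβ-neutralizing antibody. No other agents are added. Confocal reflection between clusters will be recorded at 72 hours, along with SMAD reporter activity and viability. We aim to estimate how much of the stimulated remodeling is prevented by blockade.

A single high dose can mislead when the blocker is a small-molecule TGFβ receptor kinase inhibitor. LY2109761 at around 20 µM can induce remodeling through MEK–ERK despite silent SMAD and good viability, probably by an off-target action. Such compounds need titration against remodeling and drug-only wells. Our blocker is an antibody that binds the ligand outside the cell, so that concern does not apply, and we will use the single saturating concentration as planned.

We will confirm that the antibody reduces SMAD activity to baseline or below and that viability is comparable across arms. Reflection will be averaged through the stack in a fixed, cell-free region by an analyst blinded to treatment.

For each donor, we will average replicate gels and check that TGFβ1 raises the signal. Inhibition will be (T − D)/(T − C), where T is TGFβ1 plus IgG, D is TGFβ1 plus neutralizing antibody, and C is IgG alone. We will report the mean across donors with a 95% confidence interval and interpret it as the fraction prevented by neutralization.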